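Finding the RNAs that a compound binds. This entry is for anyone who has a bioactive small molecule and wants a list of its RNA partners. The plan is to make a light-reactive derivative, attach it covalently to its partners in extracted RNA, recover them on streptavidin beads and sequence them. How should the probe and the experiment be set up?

Put the affinity tag on after crosslinking. For Ribocil in purified *E. coli* RNA, a probe that already carries desthiobiotin brings down substantial unrelated RNA and can miss the target in sequencing. That is established for one tag-linker design, so regard it as a risk with other compounds.

1. Make a diazirine-alkyne probe and a matched version without the ligand. Use them at the same concentration, so that the second shows what is captured without ligand recognition.
2. Incubate each with 5–10 µg of refolded RNA for 30 minutes at 37 °C in the dark. This allows binding before the diazirine is activated.
3. Irradiate at 365 nm for 15 minutes to fix the contacts, then ethanol-precipitate to remove free probe.
4. Install the tag with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate for one hour at 37 °C.
5. Precipitate again to remove excess tag, and capture on streptavidin. The added handling can lose about half the material. Ribocil target recovery stays comparable at this input, but check recovery before using less.
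6. Sequence both samples and score enrichment over the ligand-free control, because some background survives.

Keep every step at first. The two- to threefold gain in RT-qPCR selectivity with Ribocil belongs to the whole procedure, including the click reaction and second precipitation.

Competition with free compound cannot replace the control. It lowers target recovery about equally with either probe design, however much unrelated RNA comes along. If you inherit a pretagged probe, compare it with its ligand-free version and DMSO at the working dose, measuring two unrelated transcripts and any known target by RT-qPCR. Matching probe signals on unrelated RNA, well above DMSO, reveal ligand-independent capture. Reserve pretagged probes for confirming known targets against their ligand-free controls, and use steps 1–6 for discovery.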